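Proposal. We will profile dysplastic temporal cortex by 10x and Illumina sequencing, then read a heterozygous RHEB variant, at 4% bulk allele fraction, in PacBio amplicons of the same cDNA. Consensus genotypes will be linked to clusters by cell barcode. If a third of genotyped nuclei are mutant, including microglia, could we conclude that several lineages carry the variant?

Review. A rare class is being counted without a known false-call rate, so errors from the common class could fill it. Similarly, programs reading sample tags can mislabel many single cells as pairs, possibly by mistaking slight contamination for signal.

Here, miscalled normal nuclei would invent carrier lineages, and a third far exceeds the expected 4–8%. Barcode matching can overcall nanopore genotypes despite consensus, perhaps through PCR chimeras or tag errors. For PacBio, this is a suspicion to test.

Build a strict set requiring Illumina support for each RHEB barcode and molecular identifier pair, and see whether the excess shrinks. Name carrier types from that set, using barcode-only calls just for expression within them. Microglial involvement is disputed, so check surviving microglial calls against DNA before filtering them.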